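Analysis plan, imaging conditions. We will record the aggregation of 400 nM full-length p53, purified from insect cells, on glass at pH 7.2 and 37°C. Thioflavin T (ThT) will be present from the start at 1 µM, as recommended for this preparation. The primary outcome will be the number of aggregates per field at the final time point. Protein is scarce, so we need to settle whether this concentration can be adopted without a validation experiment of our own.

We will adopt 1 µM ThT without separate validation. The recommendation covers live imaging of dilute, insect-derived full-length p53 at this pH and temperature, which is the experiment we propose. At that dose, individual aggregates are visible and their formation is not significantly changed. Our protein concentration also lies within the range of 100 nM to 1 µM over which it gives adequate detection.

The dose will be fixed across all sessions. We will not raise it to brighten a dim field, because having 10 or 20 µM in the reaction lowers the aggregation detected and would bias our primary outcome downward. Counts will be made with constant acquisition settings and judged against a dye-only blank.

An amendment that changes the variant, expression host, protein concentration or dye dose will trigger a check. In that event, we will grow solvent-matched reactions with and without dye, bring them all to 1 µM ThT at the endpoint, and require their counts to agree. For the study as specified, all available protein will go to the main measurements at 1 µM ThT.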